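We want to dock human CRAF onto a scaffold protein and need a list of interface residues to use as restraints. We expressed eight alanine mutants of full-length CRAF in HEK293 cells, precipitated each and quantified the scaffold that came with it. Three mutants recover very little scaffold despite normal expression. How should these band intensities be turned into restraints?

A restraint asserts contact, so consider what produces a band. In a simple model, partner per precipitated bait is

B = c × (1 − p),

where c is the binding ability of uninhibited bait and p is the fraction made unavailable by inhibitory phosphorylation, for example at CRAF S259. Therefore

B(mutant)/B(wild type) = [c(mutant)/c(wild type)] × [(1 − p(mutant))/(1 − p(wild type))].

Your ratios mix two factors. A distant substitution that merely raises p looks like a broken contact and would pull the docking towards the wrong surface.

S259A removes this site's contribution to p, giving

B(double)/B(S259A) ≈ c(mutant)/c(wild type).

So run wild type, S259A and all eight candidates on both backgrounds, making 18 constructs. Blot the precipitates for CRAF, scaffold and phospho-S259, and divide both other signals by CRAF. This tests whether S259 affects your interaction at all.

Omit residues whose mutation raises phosphorylation and whose double recovers binding. Treat partial recovery as ambiguous. Use residues that fail on both backgrounds as provisional restraints only after checking folding, which also affects c.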